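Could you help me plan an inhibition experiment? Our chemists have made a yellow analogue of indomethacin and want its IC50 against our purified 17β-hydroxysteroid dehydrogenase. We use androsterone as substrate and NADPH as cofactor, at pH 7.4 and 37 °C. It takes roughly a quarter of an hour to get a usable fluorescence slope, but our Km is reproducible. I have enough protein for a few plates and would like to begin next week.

I would spend that protein on an endpoint assay that measures the steroid diol by GC-MS.

Your compound may well suppress NADPH fluorescence, as its parent does. Once it also slows your weak reaction, wells without enzyme can lose signal faster than wells with it. You would calculate negative rates despite your reproducible Km, and dose-specific NADPH standards could not make them positive. The diol has practically no background to subtract.

Begin with a pilot. Establish that androsterone gives one product, and choose a time within its linear accumulation, trying 1000 seconds first. Keep enzyme well below the expected IC50 if detection allows.

For the main run, combine enzyme, 12 µM NADPH and 0.1–100 µM compound in triplicate. Add uninhibited controls with equal solvent, plus blanks containing compound but no protein. After three minutes at 37 °C, add androsterone slightly below Km. Give every well the same incubation, ending it with 200 µL cold acetonitrile.

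For the workup, spike in methyltestosterone as internal standard, centrifuge, and dilute the supernatant with 1 mL buffer. Extract into 5 mL tert-butyl methyl ether and evaporate. Derivatise with 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w) at 75 °C for 30 minutes.

Verify that a nonpolar column resolves the diol from androsterone. Read diol/internal-standard area ratios against a 1/x-weighted curve of authentic product, with a signal-to-noise ratio of 10 as your quantification limit. Confirm that the blanks are free of diol.

Finally, divide concentration by time to obtain v, and fit 100 × v/v₀ = 100/[1 + ([I]/IC50)^h]. Here v₀ is the control rate and h describes steepness.

These conditions are borrowed from AKR1C3 with etiocholanolone and indomethacin, so they may need adjusting. Collect fluorescence during the incubation too. If inhibited slopes stand well clear of matched blanks and agree with the product measurements, the plate reader could serve for repeats.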